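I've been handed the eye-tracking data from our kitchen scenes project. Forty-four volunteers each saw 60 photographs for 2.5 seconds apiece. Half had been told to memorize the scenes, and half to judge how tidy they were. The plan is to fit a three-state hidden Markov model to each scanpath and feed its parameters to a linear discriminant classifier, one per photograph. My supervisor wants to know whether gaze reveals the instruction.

These fits start from random values, so another seed could change my verdict, even after averaging over 60 photographs. Permuting labels won't warn me, because every permutation reuses the same fits. I need to repeat the entire analysis.

I'll list ten seeds now and refit every model under each, ordering the three states consistently. With only 44 scanpaths per classifier, I'll start with just the first principal component. Scaling, the component and the classifier get learned inside training folds, with both groups scaled together.

For every seed, I'll cross-validate each photograph, then repeat that for 2,000 reassignments of instructions among volunteers. Shuffled accuracy should average about 50%. If it's much higher, I'll hunt for leakage before interpreting anything.

My table will show all ten seeds, each with its mean and median accuracy, shuffled accuracy and p-value. I won't pick a winner. If only some are significant, I'll call the result fragile. If all agree, the computation is stable, although that isn't replication.

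I'll also compare fixation counts and durations, since the instruction could affect gaze even if classification is poor.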